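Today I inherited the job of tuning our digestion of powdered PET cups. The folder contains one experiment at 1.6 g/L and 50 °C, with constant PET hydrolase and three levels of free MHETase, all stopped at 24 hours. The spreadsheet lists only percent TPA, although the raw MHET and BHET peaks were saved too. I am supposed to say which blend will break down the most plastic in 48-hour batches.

Percent TPA can't answer this, since purity can climb while breakdown slows. I need conversion: summed TPA, MHET and BHET moles times 192.2 g/mol, over starting PET mass.

Even recalculated, these samples are too early. A little MHETase can interfere immediately, whereas easing MHET inhibition pays back late, so a decline at 24 hours could become an intermediate optimum by 48.

I'll run MHETase-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, normalize to the zero dose every twelve hours, and choose at 48. Labs disagree about this effect, so I'll verify with a repeat series.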